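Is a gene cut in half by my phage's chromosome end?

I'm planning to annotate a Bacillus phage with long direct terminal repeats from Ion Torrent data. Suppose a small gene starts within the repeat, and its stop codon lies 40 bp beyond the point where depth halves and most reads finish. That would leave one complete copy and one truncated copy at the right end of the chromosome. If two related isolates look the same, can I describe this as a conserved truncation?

**Best answer**

Those reads cannot establish a truncation that small. In Ion Torrent libraries from Bacillus phages with long terminal repeats, the main read-edge peak can be about 75 bp short of the physical end, even when it matches the coverage step and turns up in several isolates. That shortfall exceeds your missing 40 bp, so both gene copies could be complete.

Locate the ends by run-off Sanger sequencing of DNA taken straight from virions. Put an outward-facing primer inside the repeat, 150–250 bp from each predicted boundary. You are looking for the signal to drop by about half, together with an untemplated A from Taq. The base preceding that A is the last real one. If the trace shows neither, move further out with another primer.

Do both ends for each isolate in your claim, and redraw the repeats from those positions. Then annotate two complete copies wherever the confirmed repeat includes the stop codon, reserving “truncated” for a copy whose trace runs off before the gene finishes.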